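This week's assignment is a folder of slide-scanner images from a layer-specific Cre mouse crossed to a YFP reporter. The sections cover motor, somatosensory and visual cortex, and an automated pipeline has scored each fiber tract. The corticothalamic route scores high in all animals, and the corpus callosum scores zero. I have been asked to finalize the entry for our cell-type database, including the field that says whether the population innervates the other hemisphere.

Reporter fluorescence can be ample in a tightly packed tract yet undetectable in thin axons traveling alone. The high thalamic score therefore can't vouch for the zero. Agreement among animals can't either, since they share the same label. And with YFP on both sides, I couldn't tell visiting branches from resident ones. Above all, I need a strong label that originates in one hemisphere.

1. I'll inject a strongly expressing Cre-dependent AAV on one side. A known starting recipe is 200 nL of AAV2-CAG-Flex-ArchT-GFP with three to four weeks of expression. GFP overlaps our YFP, so I'll pilot a red, membrane-bound counterpart.
2. I'll include large injections and log each animal's outcome beside its injection size. Small injections that yield nothing will carry little weight.
3. I'll target motor, somatosensory and visual cortex in separate animals, since crossing axons may be clearer from one area than another.
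4. I'll image serial sections through the callosum and the far hemisphere, starting opposite the injection. I'll search that cortex even if the midline is empty, because branches can be visible without a traceable crossing.
5. I'll make sure that red somata contain YFP and are limited to the correct layer and hemisphere. Otherwise I can't assign the axons to this population.

Until then, the field will read, "Undetermined. No callosal axons were seen with the reporter, but a contralateral projection remains possible." I won't enter "little or no projection."

If red branches appear across the midline, I'll record the projection without guessing what fraction of cells contributes. If none appear, I'll give the areas and injection sizes, and I'd want independent support, such as single axons reconstructed after biotinylated dextran amine labeling, before entering "absent."

The evidence behind this is narrow and doesn't separate expression level from membrane targeting or imaging. Some reporter negatives are real, and these injections will test ours.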